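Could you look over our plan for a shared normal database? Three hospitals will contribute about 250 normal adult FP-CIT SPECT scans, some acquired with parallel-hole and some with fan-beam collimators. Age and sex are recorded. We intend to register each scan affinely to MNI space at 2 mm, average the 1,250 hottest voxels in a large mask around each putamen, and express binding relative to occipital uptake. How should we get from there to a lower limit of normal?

Test your binding ratios against head size before setting any limit. In pooled parallel-hole and fan-beam scans, a fixed number of hottest voxels gives higher ratios in smaller heads. A single limit can then miss early loss in a small head and flag a healthy large one.

For each scan, compute DET = |det(A[:3,:3])|, where A maps native to template millimeters without voxel-size scaling. Smaller heads must have larger DET. Calculate SBR = (hottest-voxel mean / reference uptake) − 1 twice, with 1,250 voxels and with round(1,250 × DET^0.6), keeping the lower side. Scaling removes about half the trend on multiple-pinhole images without attenuation or scatter correction, but its benefit isn't established for your cameras and reference region.

Regress both versions on DET, age and sex. If a positive slope shrinks and the spread narrows, adopt the scaled count. If most of it remains, adjust the fixed-count values as SBR − μ × (DET − mean DET), taking the slope μ and mean from each camera's normal scans. If there was no slope, or scaling turns it negative, keep 1,250. Then derive your limit from the version you chose.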